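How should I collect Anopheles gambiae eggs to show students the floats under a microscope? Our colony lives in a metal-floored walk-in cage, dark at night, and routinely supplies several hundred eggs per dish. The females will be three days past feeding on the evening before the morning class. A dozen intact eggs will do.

You might fear that they will hatch first, but eggs laid overnight will be too young. The setting does put a small target amid a wide, shiny surface, and such surroundings can divert animals and shrink a collection. This species often lays on metal in the dark, probably confusing it with water, so people measuring output should dimly light a dish near the shelter.

Some of your eggs may well land on the floor. However, you need twelve from a routine supply of hundreds, and the missing ones cannot change what the floats look like. Put in filter paper on a soaked sponge before dusk, leave the room dark as usual, and take the damp paper to class.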